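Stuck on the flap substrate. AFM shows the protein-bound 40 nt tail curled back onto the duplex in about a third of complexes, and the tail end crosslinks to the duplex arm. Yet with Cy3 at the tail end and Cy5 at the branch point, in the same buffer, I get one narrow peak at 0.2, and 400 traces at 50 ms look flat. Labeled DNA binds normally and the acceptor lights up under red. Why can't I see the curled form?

Most likely your dyes can't distinguish the two forms. A tail curled onto the duplex arm can leave its end as far from the branch point as a free tail's, and 0.2 corresponds to roughly 7 nm, which is plausible for either.

Measure that distance for both classes in your AFM images. Then keep Cy3 on the tail and move Cy5 to the duplex where the end crosslinks, so curling should give high FRET. Try about four base pairs to either side too, which puts the dye on nearly the opposite helical face. If the site is unmapped, start four and eight base pairs from the branch. Compare each with and without saturating protein, using the crosslinked complex as a positive control. Inspect individual traces, since histograms hide brief excursions, and keep the position with the widest reproducible range.

If you get one intermediate peak, exchange may be faster than 50 ms, so try 5 to 10 ms frames or confocal bursts. If every position stays low, check that the labeled tail still crosslinks, since Cy3 could block curling without affecting binding, and mica could exaggerate the curled fraction.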